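A high absorbance reading might persuade you that your sputum extract is rich in RNA. Yet some of that signal can be bacterial DNA, even after a DNA-removal column. Tough bacteria probably survive the buffer meant for human cells, shielding their DNA, so you break them with beads first. A treatment acts only on what it can contact. Now take that thought down to a single molecule.

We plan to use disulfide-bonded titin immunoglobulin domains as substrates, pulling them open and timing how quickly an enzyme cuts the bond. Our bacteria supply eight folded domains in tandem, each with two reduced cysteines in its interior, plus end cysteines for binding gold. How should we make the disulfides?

Notice where those pairs live. Whatever we add starts outside, and an enclosed target may never encounter it. The fold is our bacterial wall, and the cysteines are the contents. Hydrogen peroxide, the obvious choice, can leave them mostly reduced after days at 0.3%, probably because it is shut out. Most domains would offer our enzyme nothing to cut.

Beads won't help with a protein, and nothing about sputum would tell you what does. You have to know that copper works as a catalyst here. Take protein free of reductants and chelators, add 1 mM CuCl₂ with the 0.3% peroxide, and most pairs oxidize overnight. Use room temperature if 4 °C proves insufficient. Next, recover your attachment thiols with 20 mM TCEP on ice for 30–60 minutes, which the buried bonds survive. Clean up by size exclusion, and count the shortened unfolding steps before adding any enzyme.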